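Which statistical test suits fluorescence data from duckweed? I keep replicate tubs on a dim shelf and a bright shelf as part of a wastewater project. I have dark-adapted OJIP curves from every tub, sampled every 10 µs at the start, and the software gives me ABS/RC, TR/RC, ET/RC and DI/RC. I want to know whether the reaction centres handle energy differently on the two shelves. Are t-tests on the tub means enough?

Your fronds grew at different irradiances, which can change how readily their photosystem II units share excitation. The software assumes no sharing. Sharing slows the first part of the fluorescence rise, so the better-connected fronds have their fluxes underestimated more, and a t-test could simply detect that bias.

Before averaging, take each curve's readings at 50, 100 and 300 µs, at 2 ms (FJ) and at the peak (Fm). The observed early rise is W = (F100 − F50)/(FJ − F50), whereas independent units would give WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5). With VJ = (FJ − F50)/(Fm − F50), the curvature constant is C = (WE − W)/[VJ × W × (1 − WE)].

Confirm that your software uses F50 as its origin, then multiply all four fluxes by their own curve's 1 + C. Inspect curves with negative or extreme C, since early noise matters greatly.

Now test and report the tub means both with and without correction. If the verdict changes, say that it rests on the connectivity model. That model has been tested in few species, so your corrected values are estimates.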